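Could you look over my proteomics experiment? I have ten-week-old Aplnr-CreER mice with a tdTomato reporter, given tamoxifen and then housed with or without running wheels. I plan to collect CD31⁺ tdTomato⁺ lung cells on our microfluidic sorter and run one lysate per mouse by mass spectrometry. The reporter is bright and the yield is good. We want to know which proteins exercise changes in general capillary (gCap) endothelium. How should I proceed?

Refine the sort first, because your lysates will be gCap-enriched rather than pure. In sections, a few percent of the cells this driver labels lie in veins and arteries, including large ones. Imaging may miss the smallest vessels, and the share in a sort is unmeasured. If that share differs between groups, vessel proteins will look regulated by exercise. Detecting GPIHBP1 settles nothing, since labeled venules also express its gene.

1. Take live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ tdTomato⁺ singlets as your parent population.
2. Try excluding CD157⁺ venous cells and keeping Kit-high cells. Both stains need validation, so set boundaries with fluorescence-minus-one controls and run a pilot.
3. Extract RNA from the parent, retained and rejected fractions. Look for depletion of venous Slc6a2 and Amigo2 and arterial Gja5, with Aplnr preserved. These are informative because you did not stain for their products.
4. Tighten the gates until depletion levels off or protein input becomes limiting.

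If the fractions do not separate, report a proteome of gCap-enriched Aplnr-lineage endothelium.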